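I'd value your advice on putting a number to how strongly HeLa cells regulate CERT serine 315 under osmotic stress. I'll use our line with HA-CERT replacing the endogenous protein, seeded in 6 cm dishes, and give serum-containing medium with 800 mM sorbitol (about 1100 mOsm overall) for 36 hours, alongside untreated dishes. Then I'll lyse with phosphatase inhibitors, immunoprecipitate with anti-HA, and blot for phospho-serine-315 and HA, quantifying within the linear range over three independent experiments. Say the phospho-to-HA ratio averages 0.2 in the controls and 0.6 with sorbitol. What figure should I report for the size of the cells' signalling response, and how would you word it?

Let's walk through what each step does to these cells. The HA tag and beads recover CERT, the inhibitors preserve its phosphates after lysis, and linear blots give us a fair ratio. So we can accept that 0.6 divided by 0.2 is threefold in the material collected. We still need to ask what that material is.

Sorbitol is there to trigger signalling, but it also keeps drawing water out of the cells. At about 1100 mOsm, we are at nearly four times normal osmolarity. HeLa cells can tolerate that briefly, and can adapt to much milder increases, but an abrupt, sustained shock of this size shuts down translation and drives apoptosis within hours. By 36 hours, we should expect most cells to be dead, dying or detached. Meanwhile, our untreated dishes have kept growing.

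Then we have the dull step of removing the medium and rinsing. That discards the floating cells and leaves a small, selected, damaged remnant. In it, ATP loss, disturbed kinase and phosphatase activity, and proteolysis can all shift the ratio. Phosphatase inhibitors cannot undo changes that preceded lysis, and dividing by HA corrects for low recovery while concealing how few cells remained. For this to be a minor concern, most cells would have to stay viable, which is very unlikely here.

So we have no figure to report for the signalling response from this design. At most we could write, "The phospho-S315/HA ratio was threefold higher in material recovered after 36 hours in 800 mM sorbitol, a condition expected to cause extensive cell death, and cannot be attributed to regulated signalling." To get the number you want, we should use roughly 400 to 600 mM sorbitol for 15 to 60 minutes, confirm viability, attachment and absence of PARP cleavage, and report that fold change with its dose and time.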